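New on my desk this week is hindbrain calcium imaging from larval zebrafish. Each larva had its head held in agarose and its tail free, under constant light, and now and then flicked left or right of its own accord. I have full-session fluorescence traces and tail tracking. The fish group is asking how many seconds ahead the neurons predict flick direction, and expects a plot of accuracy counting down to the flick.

What would that countdown show if the neurons forecast nothing? Suppose activity wanders between left-favoring and right-favoring states, and something unrelated occasionally releases a flick. Looking back from flicks, I'd always find the matching state, fading gradually into the past. I'd get a handsome ramp whose length reflected relaxation time. It would survive label permutation and causal filtering too, since those epochs are really different.

The answer has to come from windows chosen blind to the flicks. I'll step through all the quiet periods at fixed intervals, taking only frames already acquired. Each window gets the direction of the next flick, and also left, right or nothing within, say, one, three and ten seconds. Testing keeps the classes as unbalanced as they naturally are. Binning by time left before the flick would undo everything.

For direction and timing separately, I'll hold out whole blocks and see how far fluorescence reduces log loss below a model lacking it. That estimates I = H(R) − H(R|S), the entropy of outcome R removed by knowing signal S. I can claim prediction wherever that forward test succeeds.

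To measure memory, I'll cluster population patterns and estimate the transition matrix at frame interval Δt. Its eigenvalue of second-largest magnitude, λ, gives τ = −Δt/ln|λ|. I'll pick history length by held-out likelihood and confirm τ across several cluster counts. If pauses are comparable to τ, real forecasting is quite possible. I'll also compare τ before calling any cell group earlier than another.

The countdown plot goes out only beside its null. I'll run the fitted dynamics, emit flicks from direction-associated states through an independent random gate matching the observed flick rate, and decode identically. A matching ramp makes the onset uninformative about early decisions, though it doesn't rule them out.

Only simple models back this recipe, and it needs long recordings. I'll see whether each half of my data tells the same story.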